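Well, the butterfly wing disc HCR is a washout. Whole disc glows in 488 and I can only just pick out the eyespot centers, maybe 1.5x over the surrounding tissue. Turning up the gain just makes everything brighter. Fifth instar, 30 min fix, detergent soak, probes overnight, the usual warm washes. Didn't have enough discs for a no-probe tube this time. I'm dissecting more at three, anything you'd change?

Move the eyespot probe to 647, using hairpins for the same amplifier. My best bet is tissue autofluorescence, which is strong in 488, and gain raises it along with your signal. If you only have 488 hairpins, try bleaching fixed discs before hybridization in 3% hydrogen peroxide in PBS for about 20 minutes.

At three, dissect in cold PBS, rinse off hemolymph, remove the peripodial membrane if you can, and keep the fix at 30 minutes.

Spare one disc, cut in half, for controls. Give one half hairpins only and the other neither probes nor hairpins, then image at identical settings. If both glow, it's autofluorescence. If only the hairpin half glows, snap-cool the hairpins separately and lengthen the final washes. If both are dark, halve the probe concentration.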